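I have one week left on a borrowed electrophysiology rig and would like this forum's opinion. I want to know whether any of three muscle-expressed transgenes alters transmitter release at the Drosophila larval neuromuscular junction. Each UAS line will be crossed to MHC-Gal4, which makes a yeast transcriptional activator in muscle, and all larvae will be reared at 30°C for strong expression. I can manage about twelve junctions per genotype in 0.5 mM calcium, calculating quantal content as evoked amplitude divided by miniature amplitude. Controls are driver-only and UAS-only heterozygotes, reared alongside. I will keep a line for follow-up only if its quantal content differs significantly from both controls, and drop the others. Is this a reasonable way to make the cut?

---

Seven genotypes at twelve junctions each require 84 recordings, which is a full week. With a plausible 25% scatter in quantal content, the difference between two groups has a standard error near 10%. A true 20% change would reach significance about half the time against one control, and only about a third of the time against both. The rule would therefore discard many real effects.

It also works best when the two controls agree, and here they may not. Gal4 is known to be more active at high temperature, and abundant Gal4 can itself disturb cells. MHC-Gal4 at 30°C could therefore shift muscle properties and, through retrograde signalling, release. Rearing everything together equalises temperature but leaves the UAS-only larvae free of this burden. If the driver lowered quantal content from 40 to 30 and a transgene raised it back to 40, a one-third increase would be dropped for matching the UAS-only control. That shift is a risk rather than a known result, but more recordings would not cure it.

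The measurement itself is less worrying. Input resistance affects evoked and miniature amplitudes similarly and largely cancels in their ratio. Nonlinear summation can compress large responses at 0.5 mM calcium, but that mainly shrinks differences and can be addressed afterwards. A homeostatic rise in release following smaller miniatures would still be a real change in release.

The UAS-only groups do guard against insertion and background effects. However, a false lead of that kind can be caught during follow-up, whereas a dropped line is unlikely to be revisited. Those groups consume 36 recordings, and redistributing them gives about 21 junctions for each of four genotypes, raising the chance of detecting a 20% change to roughly 70%.

The proposed cut is probably too harsh. The week is better spent comparing the three expressing genotypes with interleaved driver-only larvae, deferring UAS-only controls to follow-up. A line should be dropped only when its confidence interval excludes an effect worth pursuing.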